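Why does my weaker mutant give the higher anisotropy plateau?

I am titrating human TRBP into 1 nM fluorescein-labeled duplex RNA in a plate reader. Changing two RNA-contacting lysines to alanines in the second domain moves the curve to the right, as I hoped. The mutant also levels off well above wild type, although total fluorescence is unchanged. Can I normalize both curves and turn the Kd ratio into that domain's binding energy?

Best answer: Find out how big the complexes are first. Anisotropy reports tumbling, so your higher plateau could mean a larger particle, and normalizing would hide that clue. Disabling one TRBP domain can weaken binding yet enlarge the complex, apparently by multimerization. Restricted dye motion could also raise the plateau, so you need an independent measurement.

Run each protein with RNA over a calibrated gel filtration column at three or more protein concentrations spanning its transition, and immunoblot the fractions. A stationary peak suggests a defined complex, while progressively earlier elution suggests multimers. Inject RNA alone, since it elutes large for its mass, and protein alone to see whether assembly needs RNA. Use light scattering if the copy number remains unclear.

If the stoichiometries match, use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Otherwise, report apparent Kd values with sizes, and cross-check using isolated domains verified to be monomeric. You cannot even treat the ratio as an upper or lower bound, because multimers might tighten binding through avidity or weaken it by tying up protein.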